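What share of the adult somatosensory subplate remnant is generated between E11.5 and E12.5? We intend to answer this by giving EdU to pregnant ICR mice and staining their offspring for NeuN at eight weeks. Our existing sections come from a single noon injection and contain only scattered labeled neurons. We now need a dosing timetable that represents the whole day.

A pulse marks only cells replicating DNA during the short time EdU is available. Shorter gaps therefore miss fewer progenitors, which suggests injecting every three or four hours.

However, a marked neuron is counted only if its owner grows up. Thus, countable labeled neurons are proportional to pups born or due × fraction reaching adulthood × labeling per pup.

Adding injections raises the last factor toward a ceiling, while the middle factor can collapse. At E11.5–E12.5, expect almost no survivors from six 15 mg/kg doses spaced four hours apart, although more than half can survive that treatment a day earlier. Four doses spaced six hours apart leave viable offspring and give about five times single-pulse labeling.

It follows that you should fix survival first. Inject 15 mg/kg intraperitoneally at 12:00 on E11.5, then at 18:00, 00:00 and 06:00. Track pilot litters through nursing, because the survival factor is still unquantified, and reduce the number of injections if losses are heavy. Then calculate coverage = (EdU-positive, NeuN-positive cells) / (all NeuN-positive cells) in layer 6b, sampling several rostrocaudal levels. This measures the labeled share without proving saturation.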